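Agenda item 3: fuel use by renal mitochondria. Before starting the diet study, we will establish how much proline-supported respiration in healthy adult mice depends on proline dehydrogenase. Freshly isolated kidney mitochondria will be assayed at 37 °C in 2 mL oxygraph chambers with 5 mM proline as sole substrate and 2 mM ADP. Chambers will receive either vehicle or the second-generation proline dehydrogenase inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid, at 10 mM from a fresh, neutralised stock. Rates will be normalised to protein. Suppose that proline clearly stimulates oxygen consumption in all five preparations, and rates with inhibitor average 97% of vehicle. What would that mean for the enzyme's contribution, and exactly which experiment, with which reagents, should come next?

A rate at 97% of vehicle could arise because the respiration bypasses proline dehydrogenase, because the enzyme has spare capacity, or because your compound never inhibited it. A bypass is hard to construct. Proline dehydrogenase is the established entry to mitochondrial L-proline oxidation, and any glutamate oxidised downstream must first come through it. The related hydroxyproline enzyme handles proline poorly, while endogenous fuels would not explain a clear rise on adding proline in all five preparations.

Spare capacity could hide partial inhibition, although with proline as the only fuel, the entry step probably exerts substantial control. Competition from substrate also weakens a reversible inhibitor, but the enzyme's Km for proline is in the millimolar range, so 5 mM should not overwhelm an effective competitor at 10 mM.

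That leaves failure to engage the enzyme. A fresh, neutralised stock argues against storage decay and a pH artefact, but does not establish activity. The compound is a charged lactone that must cross the inner membrane, and its ring can open during neutralisation. Being called second-generation guarantees neither access nor potency in intact mouse mitochondria, and repeating it would leave the same ambiguity.

The useful test is therefore another inhibitor. L-tetrahydro-2-furoic acid is an established proline analogue with no lactone to hydrolyse. At millimolar concentrations it could depress respiration nonspecifically, which a fuel entering downstream of the enzyme would reveal.

I would read the result as probable inhibitor failure, leaving the contribution unmeasured, though I am fairly confident the enzyme supports most of this respiration. Next, repeat the assay with 10 mM neutralised L-tetrahydro-2-furoic acid, the S enantiomer, against vehicle, keeping 5 mM proline and 2 mM ADP and subtracting the rate before proline. Run the same comparison on 5 mM glutamate plus 2 mM malate to check selectivity.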